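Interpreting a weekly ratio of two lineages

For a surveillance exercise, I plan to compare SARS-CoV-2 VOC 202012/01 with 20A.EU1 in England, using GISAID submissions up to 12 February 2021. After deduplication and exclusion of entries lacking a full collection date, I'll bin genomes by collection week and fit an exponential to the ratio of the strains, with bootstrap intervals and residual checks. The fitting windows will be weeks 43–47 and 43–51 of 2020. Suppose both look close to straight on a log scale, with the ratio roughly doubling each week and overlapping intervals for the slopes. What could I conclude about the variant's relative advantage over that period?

A virus counted here replicates in a host, is swabbed, and then waits through transport, sequencing and submission. Once on the swab it stops replicating. Its RNA may degrade, but its lineage and collection date stay fixed, so waiting matters only if it changes which genomes appear.

Submission delay could distort the latest weeks. However, week 51 ended on 20 December, almost eight weeks before the cutoff, and week 47 ended almost twelve weeks before it. Most English genomes should have arrived by then, and losses shared by both lineages cancel in the ratio. Creating the trend would require a lineage bias that doubled every week, reaching roughly 250-fold across the longer window, which is implausible.

The virus also experiences its host's surroundings. The variant was initially concentrated in south-east England, so regional differences in contacts or sequencing could shift the national slope. A steady trend through the November lockdown and its relaxation makes these unlikely to explain the whole advantage, although the nested windows are not independent confirmations. Regional fits would refine its size.

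The result would support a substantial, approximately constant growth advantage of VOC 202012/01 over 20A.EU1 in England during weeks 43–51, of about 0.69 per week or 0.10 per day. Assuming a shared generation time of 5–6.5 days, this corresponds to a reproduction number roughly 1.6–1.9 times as high. The ratio alone would not identify the biological mechanism or show that absolute variant cases doubled weekly.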